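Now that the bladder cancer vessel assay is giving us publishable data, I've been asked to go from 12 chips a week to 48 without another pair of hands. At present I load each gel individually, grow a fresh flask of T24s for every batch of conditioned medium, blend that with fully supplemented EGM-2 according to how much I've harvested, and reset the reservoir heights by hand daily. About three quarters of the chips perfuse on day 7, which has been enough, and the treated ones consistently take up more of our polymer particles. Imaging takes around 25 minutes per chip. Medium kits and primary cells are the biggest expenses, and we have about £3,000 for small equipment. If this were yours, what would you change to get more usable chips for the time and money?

I'd tackle imaging and medium preparation first, since 48 chips means 20 hours a week at the microscope, while 75% perfusion already gives you 36 usable chips.

- Screen with a quick dextran check and only image chips that perfuse, recording failures by group. Use saved positions on a motorised stage, a multi-chip holder and scripted analysis.
- Make one large T24 batch at fixed density, volume and collection time, then pool and freeze aliquots at −80 °C. Fix the blend near your current average, with matched supplements in controls, because blending by yield varies the dose. Half or more conditioned medium can distort vessels until they perfuse poorly, though the limit may differ for T24. If failures cluster in treated chips, pilot one-third or a little less and check that the uptake difference holds.
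- Replace height resets with an incubator-safe programmable rocker, roughly £1,000 to £2,000, and test feeding every other day.
- Spend the remainder on an electronic multichannel pipette and holders. Load from cold master mix aliquots, activating enough gel for three or four chips at a time.
- Bank primary cells at one early passage, and expand the T24s in their cheap usual medium before conditioning.

The rocker is the change most likely to alter your result, because reversing flow can affect both endothelium and particle uptake. Compare it with your present method over two runs, and finish the current paper's data on the existing protocol. If uptake shifts, keep gravity feeding with wider reservoirs. Then step up to two staggered batches of 24 a week.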